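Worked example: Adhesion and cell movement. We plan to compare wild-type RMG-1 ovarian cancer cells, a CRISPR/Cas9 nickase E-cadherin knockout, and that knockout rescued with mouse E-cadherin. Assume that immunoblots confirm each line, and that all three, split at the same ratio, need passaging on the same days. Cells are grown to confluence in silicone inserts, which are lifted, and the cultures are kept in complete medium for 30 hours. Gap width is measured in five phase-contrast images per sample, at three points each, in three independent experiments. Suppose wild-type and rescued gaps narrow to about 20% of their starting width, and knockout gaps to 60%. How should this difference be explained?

The obvious reading is that these cells need E-cadherin to migrate efficiently as a sheet. Wild-type cells close 80% of the gap and knockout cells only 40%, and restoring E-cadherin restores closure, which argues against an off-target edit or a clonal quirk.

Cells also divide during 30 hours in complete medium, so a knockout that grew more slowly could lag without any defect in movement. To halve closure, though, the growth deficit would have to be substantial, and it would compound over each passage, leaving the knockout flasks visibly behind. All three lines are split at the same ratio and are ready on the same days. Any difference small enough to escape that comparison would change cell numbers only slightly in 30 hours, far too little to explain a twofold difference in closure.

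The migration reading therefore holds. Losing E-cadherin impairs collective migration of RMG-1 cells, plausibly because the junctions that transmit force and coordinate direction between neighbours are weakened, and mouse E-cadherin is sufficient to restore it.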